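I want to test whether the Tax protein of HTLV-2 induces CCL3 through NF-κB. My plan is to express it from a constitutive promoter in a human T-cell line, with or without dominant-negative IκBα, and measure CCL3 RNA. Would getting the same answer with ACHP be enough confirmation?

Both your treatments block a pathway that may be keeping your inducer stable. With HTLV-1 Tax in Jurkat cells, both lower Tax protein, even from an NF-κB-independent promoter, so agreement alone doesn't establish the route. Labs report differing results, and yours is a different Tax, so blot it alongside your RNA. If it stays clearly detectable and level, interpret normally. If it falls, a sensible but untested approach is to reduce the plasmid in uninhibited cells, keeping total DNA constant, until protein levels match. Compare CCL3 induction there.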